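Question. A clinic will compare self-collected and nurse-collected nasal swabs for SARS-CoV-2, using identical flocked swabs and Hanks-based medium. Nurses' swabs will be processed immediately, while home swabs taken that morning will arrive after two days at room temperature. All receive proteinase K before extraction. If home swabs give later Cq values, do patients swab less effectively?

Model answer. The groups also differ in time spent unpreserved, and specimens with active components deteriorate as they wait. Neutrophils in cattle blood, for instance, start dying within hours even when refrigerated. Here nasal RNases probably erode RNA in transit, so patients could be blamed for a storage loss.

Repeat the comparison with matched delays, placing every swab directly into 1 mL of nuclease-free water prefilled with 0.4 mg/mL proteinase K. These tubes keep for two weeks at room temperature and appear to protect RNA for three days. Because the evidence is thin, verify that window with spiked nasal fluid. Heat tubes closed at 37°C, then 75°C, for 30 minutes each, and handle them as infectious until inactivation is validated.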